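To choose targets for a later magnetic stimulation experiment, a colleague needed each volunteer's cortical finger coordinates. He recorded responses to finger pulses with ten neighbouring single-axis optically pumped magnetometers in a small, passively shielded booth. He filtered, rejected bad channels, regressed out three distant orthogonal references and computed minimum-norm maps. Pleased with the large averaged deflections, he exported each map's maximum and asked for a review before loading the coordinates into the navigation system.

The coordinates are not ready, because large deflections say little about how well a source is located. In this kind of booth, interference left after regression can shift a maximum, and every stimulation session would inherit that error.

He should build a second version that includes first-order homogeneous field correction after regression. With the sensors' unit directions as rows of N, the projector is I − N pinv(N). It must multiply the lead field as well as the measurements, and the whitening rank becomes the channel count minus three.

His deflections may come out about half as tall, which is acceptable if the background shrinks more. To find out, he should score both versions on the same trials using |peak mean − baseline mean| / baseline standard deviation, for channels and sources alike. The benefit depends on the rig. If scores rise across volunteers and the maxima fall plausibly near the central sulcus, he should export the corrected coordinates. Any target with a small lead-field norm, particularly at the patch's border, remains doubtful.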